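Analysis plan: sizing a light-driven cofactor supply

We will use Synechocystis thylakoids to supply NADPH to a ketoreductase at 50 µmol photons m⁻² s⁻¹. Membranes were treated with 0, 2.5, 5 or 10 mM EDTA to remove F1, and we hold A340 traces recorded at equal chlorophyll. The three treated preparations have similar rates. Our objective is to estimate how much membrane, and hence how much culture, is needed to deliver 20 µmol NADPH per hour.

The existing rates will not be used for sizing. EDTA removes the phycobilisome antennae along with F1, so in dim light, poorer light capture cancels much of the benefit of uncoupling. Stripping alone should add about a third to the rate, whereas stripping and restoring the antennae should roughly double it.

1. We will strip membranes with 10 mM EDTA for one hour at 4 °C, sonicate on ice, and wash twice into buffer containing 10 mM MgCl₂.
2. Stripped and control membranes will both receive purified phycobilisomes, at about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in 1 mL. After 20 minutes in darkness at room temperature, we will pellet and assay them.
3. We will raise the antenna dose until activity levels off, then compare it with reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP.
4. Once those rates are close, the chlorophyll requirement in mg will be 20,000/(60 × rate), with rate in nmol/min/mg.

The expected doubling rests on one strain and light intensity, so sizing will use our measured rate.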